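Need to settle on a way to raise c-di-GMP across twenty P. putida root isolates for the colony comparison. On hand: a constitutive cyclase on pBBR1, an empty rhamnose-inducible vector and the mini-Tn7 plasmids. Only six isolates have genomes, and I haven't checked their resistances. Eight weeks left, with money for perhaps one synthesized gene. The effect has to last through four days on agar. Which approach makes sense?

I'd subclone your existing cyclase into the rhamnose vector, provided it replicates in Pseudomonas. Keeping expression off until the assay limits smooth suppressors, and KT2440 doesn't consume rhamnose, so induction should last four days in isolates that behave likewise. You need neither genomes nor synthesis.

In week one, test all twenty on your vectors' antibiotics (try gentamicin at 10, 30 and 60 µg/mL, or kanamycin at 25, 50 and 100) and for growth on rhamnose as sole carbon source. While cloning, put the constitutive plasmid into KT2440 and a few isolates to check that the cyclase works. If it is rup4959, mate that plasmid in, since electroporation may rearrange it, and check plasmid from smooth clones by digestion.

Aim to transform by week four, using conjugation for stubborn isolates, which leaves time for three runs. Spot three clones each on selective Congo red agar with and without 0.2% rhamnose, alongside empty vector controls. Check plasmid retention on day four, and look for reduced swimming as evidence of activity before calling any isolate a nonresponder.

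If plasmids are lost or antibiotics distort the colonies, move the cassette and its regulators into mini-Tn7. It inserts at the conserved glmS site and is stable without selection, though a single copy may give weaker expression. The constitutive plasmid is the fallback for rhamnose consumers or stalled cloning. Save the synthesis money for a constitutively active cyclase such as PleD* in case yours proves weak.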